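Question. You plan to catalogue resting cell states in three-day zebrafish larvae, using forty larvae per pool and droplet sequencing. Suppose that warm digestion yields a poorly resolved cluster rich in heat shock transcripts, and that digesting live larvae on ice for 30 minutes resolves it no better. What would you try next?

Model answer. Both preparations keep cells alive while disturbing them, just before their resting state is measured. Cells adjust within minutes, so the adjustment can pass for normal behaviour. Merely rinsing certain cultured astrocytes into serum-free saline, for example, enlarges their calcium responses.

Here the disturbance is digestion, which could inflate stress transcripts in both samples and create a false cell state.

Larval cells still transcribe heat shock genes on ice, along with a cold-specific set, so the cluster's origin is unresolved. I would add 10 mM 4-thiouridine during digestion, alkylate with iodoacetamide, and identify new RNA by its T-to-C conversions. Intact larvae, labeled equally long and homogenized, would control for rapid natural turnover. I would then remove molecules with at least two conversions and see whether the cluster persists.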